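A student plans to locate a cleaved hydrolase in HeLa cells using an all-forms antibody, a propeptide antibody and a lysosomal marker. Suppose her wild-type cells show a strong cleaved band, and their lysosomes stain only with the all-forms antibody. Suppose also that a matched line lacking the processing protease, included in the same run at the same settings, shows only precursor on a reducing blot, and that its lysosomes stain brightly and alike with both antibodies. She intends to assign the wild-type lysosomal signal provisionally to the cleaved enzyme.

Her reading is reasonable, and she should go ahead. This kind of assignment becomes unsafe when the antibodies disagree even without detectable cleavage, or when that possibility goes untested. The known example is TRAP in MDA-MB-231 cells, where an antiserum to the whole protein stains vesicles missed by an antiserum to the precursor's loop, although the blot shows no cleaved form.

Her protease-deficient line answers that concern. It contains precursor in the very compartment she cares about, and both antibodies detect it clearly under her conditions. The staining is bright, so their agreement is informative. The difference between them appears only in the cells that cleave the enzyme, and she needs no additional control for the claim she proposes.

The analysis can follow the usual steps. She should first take the unsaturated z-stacks from both lines and apply the same background correction throughout. Next she should sum each stack and outline the cytoplasm of each cell. Within that outline, she can express how punctate each stain is as 100 × standard deviation / mean pixel intensity, with larger values indicating a more punctate pattern. She should then return to the unsummed stacks and calculate the three-dimensional Pearson correlation of each antibody's signal with the lysosomal marker. Plotting both measures by antibody and cell line will put numbers on the pattern in her images.

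For the figure, she should place the two lines next to each other, use the same display range across lines for each antibody, and include the reducing blot. Readers will then see that loss of lysosomal propeptide staining accompanies cleavage.

Her wording already suits an inference drawn from two stains. She should keep it and report the wild-type lysosomal signal as provisionally assigned to the cleaved hydrolase.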